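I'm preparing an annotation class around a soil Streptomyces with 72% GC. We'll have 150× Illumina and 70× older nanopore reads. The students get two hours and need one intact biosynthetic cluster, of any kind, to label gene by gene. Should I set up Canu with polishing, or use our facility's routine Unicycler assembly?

Your reads will pass through a step that may recover some sequences poorly, and such sequences can vanish from the output however deeply you sample. Unicycler starts from a short-read graph, so at extreme GC it can lose whole clusters, probably through library bias. Reports differ between labs, and anyone claiming an absence should check by nucleotide alignment against a polished, independent long-read assembly.

For that loss to mislead, though, the answer must depend on what was left out. You need any one cluster from an organism that typically has a couple of dozen. Losing several only narrows your choice. Use the facility's Unicycler assembly, pick a complete cluster as you normally would, and hand it to the class.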